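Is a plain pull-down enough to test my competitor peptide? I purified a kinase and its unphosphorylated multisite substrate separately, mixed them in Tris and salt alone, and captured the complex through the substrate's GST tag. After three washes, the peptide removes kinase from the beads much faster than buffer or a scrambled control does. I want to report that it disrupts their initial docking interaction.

Washing beads and measuring release is standard, but it can mislead when a kinase has stalled after catalysis. Washes may strip its ADP, allowing added ATP to bypass regulated exchange, and such complexes need reloading with ADP and Mg²⁺.

Your proteins met without ATP and the substrate is unphosphorylated, so this complex had no product ADP to lose. Carry on with your assay. Normalize retained kinase to bead-bound substrate and to time zero, compare replicate time courses with the scrambled control, and report that the peptide disrupts the docked complex.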